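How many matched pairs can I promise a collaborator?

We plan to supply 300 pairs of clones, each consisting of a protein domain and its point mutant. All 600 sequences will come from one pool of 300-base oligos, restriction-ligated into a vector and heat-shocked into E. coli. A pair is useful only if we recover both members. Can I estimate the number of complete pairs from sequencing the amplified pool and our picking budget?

Cloning can severely deplete designs that were well represented in the amplicon. Coverage predicted from that amplicon runs high by about ten percentage points to nearly half the pool, and losing either partner costs you a pair. More picking brings back few of the scarcest designs.

Sequence plasmids from a scrape of far more colonies than your budget covers, keeping companion plates for picking. Simulate your picks from those frequencies, treating undetected sequences as unavailable and discarding faulty or mixed clones. Count complete pairs in each run, and promise a number from the low end of that distribution.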